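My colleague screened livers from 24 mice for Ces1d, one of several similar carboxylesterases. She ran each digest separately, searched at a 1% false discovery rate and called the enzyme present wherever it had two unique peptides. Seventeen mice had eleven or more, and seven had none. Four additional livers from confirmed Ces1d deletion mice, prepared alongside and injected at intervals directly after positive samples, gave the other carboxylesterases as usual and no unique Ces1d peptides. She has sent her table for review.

Her calls can stand. Counting unique peptides goes wrong in a protein family when samples without the gene nevertheless yield a few of them. Some laboratories see that background and others do not. Where it occurs, negatives cross the two-peptide threshold, and one has to separate them from positives by how much distinguishable sequence is covered and how strongly.

The deciding fact here is that the deletion livers gave no unique Ces1d peptides. They contained the related enzymes, so spectra had the opportunity to be misassigned. They followed positive samples, so material had the opportunity to carry over. Neither produced an identification under her conditions. Solvent blanks alone could not have established this, since they contain no relatives. Her samples were also run individually, so interference between multiplexed channels does not arise.

She should finish in the usual way.

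1. Keep the existing false discovery filter, with uniqueness judged against the complete mouse database.
2. Make the routine check that total identifications are comparable across runs, so that a failed injection is not entered as a negative.
3. Apply the two-peptide rule, which scores the seventeen mice as positive.
4. Enter the remaining seven as not detected. That wording is appropriate because a protein measurement cannot tell a missing gene from very low expression.
5. Report the unique peptide count for every animal, including the four deletion controls, and state the search settings and injection order.

There is no reason to recalculate coverage or derive new cutoffs, because there is no background to separate from the real signal and no animal lies near the threshold. Once the routine run check is done, the table is ready to circulate.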